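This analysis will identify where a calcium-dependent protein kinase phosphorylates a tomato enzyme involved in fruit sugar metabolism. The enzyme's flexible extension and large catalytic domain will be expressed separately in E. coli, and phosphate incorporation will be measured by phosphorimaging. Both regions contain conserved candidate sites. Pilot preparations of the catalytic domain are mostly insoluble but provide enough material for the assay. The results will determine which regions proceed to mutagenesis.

The natural first choice is to discard unlabeled regions, but misfolding can silence a fragment whose shorter pieces label well. Because the frequency of this is unknown, we will test each catalytic site cluster in both a longer fragment and a nested one of about 120 residues, cutting in loops and retaining flanking residues. Reproducible, kinase-dependent labeling of either will advance its conserved sites, however bright the extension is. Provisional exclusion will require negative results from short, soluble pieces. Positives will be checked in native enzyme, since truncation can expose buried residues.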